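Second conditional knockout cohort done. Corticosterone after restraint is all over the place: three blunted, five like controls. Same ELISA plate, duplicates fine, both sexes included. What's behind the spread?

My best bet is uneven deletion, provided your controls are tight, but check sex first because it takes a minute. Females usually give higher corticosterone, so three low males could be the whole story. Plot each mouse against same-sex controls, marking litter, cage, clock time and sampling order.

If sex doesn't explain it, stain the target region for the protein or floxed exon, blind to the hormone values. Greater loss in the blunted three would support mosaic Cre activity, which flox/null breeding can improve. Regenotype all eight and the controls too, including the recombined allele, since germline deletion can leave some mice with a null copy. Note which parent carried Cre. If both did, use wild-type and knock-in primers to see whether the blunted three have two copies. With Crh-IRES-Cre and floxed Bmal1, deletion can take two, though this doesn't hold everywhere, so check against your staining. Homozygous Cre-only controls would rule out an effect of the insertion itself.

Collection is the next suspect, especially if the low values share a day or handler. Corticosterone changes quickly with time since restraint began and varies across the day. Good duplicates on one plate make the assay unlikely, though rerun anything near the ends of the curve.

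Next time, test two to four hours after lights on, take a baseline within two minutes of touching the cage, and sample at the end of a 30-minute restraint and 60 minutes later. Aim for eight to ten per sex and genotype. If nothing tracks the split, analyze all eight together, because three versus five can easily arise from one broad distribution.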